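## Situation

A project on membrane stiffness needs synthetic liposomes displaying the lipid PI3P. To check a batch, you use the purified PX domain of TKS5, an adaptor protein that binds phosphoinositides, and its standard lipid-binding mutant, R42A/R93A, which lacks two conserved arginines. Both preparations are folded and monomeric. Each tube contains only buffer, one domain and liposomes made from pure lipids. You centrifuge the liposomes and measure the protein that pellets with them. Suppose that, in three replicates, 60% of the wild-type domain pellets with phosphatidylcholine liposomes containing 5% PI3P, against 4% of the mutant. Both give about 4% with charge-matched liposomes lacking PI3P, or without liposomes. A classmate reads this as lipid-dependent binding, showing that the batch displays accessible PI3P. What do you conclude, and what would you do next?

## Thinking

Your classmate's reading depends on the protein reaching the pellet because it recognises PI3P on the liposome surface. Let's suppose it gets there some other way and see whether the numbers allow it.

The domain might simply aggregate, since being monomeric in the stock does not guarantee good behaviour in the tube. But only 4% pellets without liposomes. It might stick to any bilayer, get trapped among the vesicles or be drawn to negative charge, which would also explain why losing two arginines matters. Yet the wild type stays at background with charge-matched liposomes, so those explanations fail too.

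Could the control liposomes just sediment poorly, hiding nonspecific binding? That is possible in principle, but nothing stated suggests such a large difference between similar vesicles. Mere trapping would also bring down the mutant with the PI3P batch, and it doesn't. To rescue the charge explanation, we would need almost complete failure of the control to pellet, together with strong nonspecific binding to a modestly charged membrane. That is a strained account for a domain already known to bind phosphoinositides.

What about the mutation disrupting something other than lipid binding? In a cell, those arginines might affect a protein partner or contacts with the rest of TKS5. Here there is only an isolated domain, buffer and pure lipid, so no partner is available to bridge it to the membrane. Both proteins are folded, which removes the other easy explanation for the mutant's failure.

Finally, I know this domain can recognise other phosphoinositides, including PI(3,4)P2. That would matter if we were identifying an unknown lipid, but you supplied PI3P, and there is no enzyme present to convert it. Because the protein was added from outside, the headgroups it bound were accessible.

None of the alternatives comes close to explaining 60% against 4% across three replicates. I am confident that your classmate is right: binding is lipid-dependent and the batch displays accessible PI3P. I would go straight on to the stiffness measurements.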